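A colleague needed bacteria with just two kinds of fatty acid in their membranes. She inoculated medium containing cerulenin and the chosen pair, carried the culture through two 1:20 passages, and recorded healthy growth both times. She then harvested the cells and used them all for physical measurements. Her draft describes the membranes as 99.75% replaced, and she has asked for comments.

Most people would likewise multiply the dilutions, but that gives a best case, which assumes synthesis stopped instantly and entirely. Clearance and adaptation can take five to eight passages in Bacillus subtilis, though that range is thinly supported. She should delete the percentage, report two passages, and state that native fatty acids may remain in unknown amounts. Next time, she should run GC/MS at every passage and harvest only when native chains fall below her tolerance. A parallel culture with cerulenin but no fatty acids should fail to grow.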